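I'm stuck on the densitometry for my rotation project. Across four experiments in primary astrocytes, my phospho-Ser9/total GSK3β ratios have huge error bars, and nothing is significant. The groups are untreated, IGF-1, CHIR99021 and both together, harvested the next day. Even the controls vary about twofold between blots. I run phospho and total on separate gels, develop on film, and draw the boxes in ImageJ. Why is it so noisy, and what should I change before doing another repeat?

Most of the noise probably comes from film and separate gels. Film saturates quickly, and dividing bands from two gels compounds their loading, transfer and exposure errors. Raw ratios aren't comparable between blots, so twofold variation in controls is unsurprising.

1. Reanalyse first. Use unsaturated exposures, identical boxes and local background subtraction. Analyse log ratios by two-way ANOVA (IGF-1 and CHIR), with experiment as a block. If the pattern is consistent within experiments, blot scaling was hiding it.
2. Measure both signals on one membrane, ideally by two-colour fluorescence. Otherwise, use a digital chemiluminescence imager, probe phospho first, strip, check for residual signal, and probe total. If film is unavoidable, take several exposures.
3. Run 5, 10, 20 and 40 µg of lysate to find the linear range. Then rerun leftover samples, keeping each experiment on one gel with a pooled reference.
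4. Harvest earlier. IGF-1's effect on Ser9 is strong at 15 to 30 minutes and may fade overnight. Serum-starve for about four hours first, match confluence, and lyse cold with phosphatase inhibitors.
5. Add β-catenin or phospho-glycogen synthase for CHIR, which blocks the ATP site and needn't raise Ser9 phosphorylation. Phospho-Akt Ser473 will confirm that IGF-1 worked.

Also plot phospho and total separately against Ponceau, and report both beside the ratio. A day in CHIR can lower total GSK3β, raising the ratio without any gain in phosphorylated protein. That wouldn't explain your variable controls, and may not happen in astrocytes, but check for it in both CHIR groups.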